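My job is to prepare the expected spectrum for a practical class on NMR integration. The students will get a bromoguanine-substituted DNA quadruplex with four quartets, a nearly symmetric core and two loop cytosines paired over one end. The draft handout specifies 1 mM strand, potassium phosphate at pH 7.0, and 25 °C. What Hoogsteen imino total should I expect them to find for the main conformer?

The arithmetic of four protons per quartet assumes that every proton gives a visible line. Yet some of these sit directly beneath an acid–base site. If a site like that alternates between forms over microseconds to milliseconds, its neighbours have no steady frequency, and their lines can sink into the noise.

Free cytosine has a pKa of about 4.2, which looks safely distant, but pairing raises it. A stacked C•C pair can take all four iminos of the underlying quartet out of a neutral spectrum, probably through protonation exchange. So I should be ready for twelve, and for a class that integrates correctly and concludes that there are three quartets. I can't promise that number, since the behaviour is established for only one fold and the pH window could vary.

I'll settle it before writing the answer key. A colder probe is a poor bet, because the loop motion can outlast cooling to below zero. Instead I'll fold one batch and record it at pH 7.2, 6.5, 5.8, 5.0 and 4.5, with no reheating, checking the aromatic signals for constant conformer ratios. The total should approach sixteen somewhere below 6. Symmetry may merge the four recovered protons into a single peak, so I'll go by area. If that works, the students will get the whole series and count where the intensity is fullest.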